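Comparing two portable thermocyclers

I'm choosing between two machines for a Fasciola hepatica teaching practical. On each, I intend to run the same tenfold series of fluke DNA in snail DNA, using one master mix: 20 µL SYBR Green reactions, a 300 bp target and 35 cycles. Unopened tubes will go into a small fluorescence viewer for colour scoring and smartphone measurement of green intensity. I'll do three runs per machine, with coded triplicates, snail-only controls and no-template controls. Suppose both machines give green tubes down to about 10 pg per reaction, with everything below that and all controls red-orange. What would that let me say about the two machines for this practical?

What makes a tube green? SYBR Green responds to double-stranded DNA of any kind, so snail DNA, primer dimers or nonspecific products could all contribute. If no fluke target were amplifying and those were responsible, I would expect the snail-only or no-template controls to turn green too. They stay red-orange, and the colour disappears as fluke DNA is diluted. Since 10 pg of input is far too little to see directly, the green must reflect fluke-dependent amplification.

Could the viewer miss weak positives? A gel might well show a faint band one dilution lower. But both machines share the same viewer and threshold, and tube colour is the readout the students will use. Missed faint products would matter for a claim about the ultimate sensitivity of the PCR, but they do not undermine this comparison.

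I also consider whether endpoint readings could hide a difference. Strong positives plateau, and tenfold steps could conceal a severalfold difference in detection limit. However, a substantial loss of efficiency compounds over 35 cycles and would shift the last green dilution. Anything smaller will hardly affect teaching samples well above the limit.

I could say that both machines perform equivalently for this practical, within the resolution of a tenfold series, with a visual detection limit of about 10 pg per reaction in snail DNA and no false positives observed. I would give students positives of around 100 pg or more, and choose on price, capacity, run time and ease of use.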